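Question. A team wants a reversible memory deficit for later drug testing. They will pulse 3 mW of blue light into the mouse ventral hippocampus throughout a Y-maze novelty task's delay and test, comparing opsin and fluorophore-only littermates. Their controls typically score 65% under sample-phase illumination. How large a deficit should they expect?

Model answer. The reference group undergoes an intervention during measurement. If that intervention imitates the treatment, their difference understates the effect. Likewise, immune cells in supposedly uniform attractant can drift in the test direction, so subtracting their movement understates migration. Here, flashes alone could depress preference, making effective stimulation seem useless.

The team should expect about five points at most, and possibly none. Although controls tolerate sample-phase light, delay-plus-test light can send them to chance, probably by diverting their attention. The planning baseline should be 50–55%. They should first run tethered, opsin-free mice under each schedule and without light, starting drug work only if preference clearly exceeds 50% under the intended schedule.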